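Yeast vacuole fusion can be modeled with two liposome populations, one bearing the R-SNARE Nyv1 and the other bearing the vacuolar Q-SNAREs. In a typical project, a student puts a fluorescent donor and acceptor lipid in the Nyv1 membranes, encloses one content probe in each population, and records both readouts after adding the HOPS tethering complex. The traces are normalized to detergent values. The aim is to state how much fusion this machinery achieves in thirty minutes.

Measure the reaction twice, exchanging all the probes between the populations, before assigning it an extent of fusion. Prepare Nyv1 and Q-SNARE liposomes each in two versions, one carrying the lipid dyes and first content probe, the other carrying the second content probe. Verify that the versions have comparable diameters, protein incorporation, lipid concentrations and probe spectra. Run the two complementary pairings together under every condition, blocking leaked probe with an external competitor, and repeat with independent preparations.

Detergent normalization cannot replace this comparison. It sets a fluorescence scale, but does not show that the amplitude is independent of where the probes began. Dyes might leave one membrane without fusion, or one population might participate unevenly.

Present the pairings separately. A gap exceeding preparation variability means that neither amplitude, nor their mean, measures the extent of fusion. Agreement supports fusion, provided that contents mix and the signals are calibrated.

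Lipid signals can depend on orientation with vacuolar SNAREs. For content signals, the evidence is limited to one probe pair with neuronal SNAREs, so the yeast system needs its own test.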